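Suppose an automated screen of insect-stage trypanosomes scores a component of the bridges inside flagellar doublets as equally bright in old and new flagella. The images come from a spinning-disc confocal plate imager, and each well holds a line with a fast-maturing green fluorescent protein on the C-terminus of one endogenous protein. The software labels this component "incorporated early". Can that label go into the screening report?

Treat the label as provisional. In procyclic Trypanosoma brucei, C-terminal tagging disrupts the old-flagellum enrichment that two such bridge proteins, subunits of ponticuli, display with N-terminal tags. The difference lies in the cells, so confocal optics and automated scoring will reproduce it.

Look for existing N-terminal images, then add wells of an N-terminal line with the same fluorophore and its native 3′ untranslated region. Have the software select cells with two kinetoplasts and one nucleus, calculate background-subtracted intensity per length, and plot the new-to-old ratio against new flagellum length. Ratios around one for both constructs support entry during growth. If they diverge, examine untagged cells by immunofluorescence or electron microscopy, as either tag could be responsible.

Writing "the native protein assembles early" would go too far, since even the fusion may be present without having assembled. Blaming a replaced untranslated region would also overreach. For now, replace the label with "the C-terminal fusion is equally bright in growing and mature flagella."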